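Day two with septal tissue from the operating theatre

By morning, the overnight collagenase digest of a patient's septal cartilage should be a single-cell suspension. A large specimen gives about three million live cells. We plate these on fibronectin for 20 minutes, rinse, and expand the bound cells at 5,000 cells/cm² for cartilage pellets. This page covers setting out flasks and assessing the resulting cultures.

1. Set out six T75 flasks. Around 55% may bind, sometimes 70% (420 cm²), far exceeding articular or progenitor-based predictions.
2. Save unbound and unsorted cells too. Both generally match bound cells in growth and stem cell markers once cultured, so those readouts cannot prove enrichment.
3. Compare pellet matrix from all three at one passage, because bound cells have not outperformed unsorted ones.
4. Include collagens I and II and three-lineage differentiation, since reports conflict on collagens and unbound cells' multipotency.
5. Recheck yields and comparisons over several donors, because experience elsewhere is mixed.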